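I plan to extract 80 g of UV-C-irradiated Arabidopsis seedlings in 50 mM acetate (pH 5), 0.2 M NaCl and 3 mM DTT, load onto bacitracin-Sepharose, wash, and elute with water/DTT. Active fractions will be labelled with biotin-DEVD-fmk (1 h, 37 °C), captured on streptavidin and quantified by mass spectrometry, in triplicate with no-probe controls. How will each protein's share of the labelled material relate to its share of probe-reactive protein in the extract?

Bacitracin-Sepharose was developed to purify individual proteases from sources such as microbial cultures. It relies on the wanted enzyme having an accessible substrate cleft that binds this peptide. Preserving proportions demands much more: every probe-reactive protein must bind, survive washing and elute with similar efficiency.

A seedling extract is unlikely to satisfy that requirement. Plausible DEVD-fmk targets include cathepsin B, other papain-like proteases, vacuolar processing enzymes and the proteasome subunit PBA1. Their clefts differ, and proteasome sites lie inside a barrel inaccessible to immobilised bacitracin. Weak binders will wash away, while tight binders may resist water/DTT elution. Recoveries of 50% and 5%, an illustrative but credible spread, would turn equal abundance into a tenfold difference. Selecting active fractions adds another filter, and no-probe controls reveal none of these losses.

Unequal labelling rates could add bias, although an hour with excess irreversible probe should make this smaller than the column effect.

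The measured shares will therefore describe the selected eluate and will not reliably match the extract. Well-recovered proteases will be overrepresented, and others may disappear. Estimating extract shares requires labelling an unfractionated aliquot and capturing it directly, with streptavidin blots of labelled input, flow-through and eluate to locate losses.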